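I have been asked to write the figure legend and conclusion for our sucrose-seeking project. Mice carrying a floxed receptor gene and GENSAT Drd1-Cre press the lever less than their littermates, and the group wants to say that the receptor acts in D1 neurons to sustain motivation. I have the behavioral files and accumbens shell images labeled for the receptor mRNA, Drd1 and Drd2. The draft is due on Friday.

The driver catches my eye. GENSAT Drd1-Cre can remove a floxed gene's mRNA from most shell D2 neurons too, possibly through developmental recombination. The evidence is narrow, so I must check our allele. I need Cre-negative and germline-null sections processed alongside ours, since a probe can score about a fifth of null cells positive. For each cell type, I will calculate retention from positive fractions as (conditional − null) / (control − null). If D2 retention also falls, my conclusion cannot assign the behavior to D1 neurons alone.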